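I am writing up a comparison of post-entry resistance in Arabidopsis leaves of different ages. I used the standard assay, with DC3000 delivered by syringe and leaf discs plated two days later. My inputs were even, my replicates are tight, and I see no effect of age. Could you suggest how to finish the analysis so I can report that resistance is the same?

First infiltrate both ages with an existing coronatine-deficient mutant and its wild-type parent, side by side. Wild-type DC3000 can erase a real resistance difference, probably by using coronatine to suppress salicylic acid defenses. Confirm equal inputs, count at 48 hours, and test whether the age effect on log counts depends on strain. If only the mutant grows better in young leaves, mature leaves are more resistant. Not every lab finds this, so check it directly. Until then, report only that the wild type grew equally.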